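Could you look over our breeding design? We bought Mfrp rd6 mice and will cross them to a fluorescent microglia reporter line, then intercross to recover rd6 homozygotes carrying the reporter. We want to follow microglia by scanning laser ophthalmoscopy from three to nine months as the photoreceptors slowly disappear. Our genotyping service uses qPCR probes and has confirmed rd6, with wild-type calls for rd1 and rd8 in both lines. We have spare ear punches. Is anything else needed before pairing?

Yes, use those punches to test every founder for Pde6b rd10, which has turned up in commercially sourced rd6 mice. A probe reports only on its own target. Your rd1 result concerns the exon 7 mutation, while rd10 sits in exon 13.

Amplify exon 13 and Sanger sequence c.1678C>T. On the coding strand, C alone is wild-type, overlapping C and T peaks indicate a carrier, and T alone indicates a homozygote. Start the cross with wild-type animals only.

Your intercross makes this pressing. Carriers show no detachment, but two carrier siblings will give about one-quarter rd10 homozygotes. Those that are also rd6 homozygotes lose the outer nuclear layer by six weeks, so you would be imaging microglia long after the degeneration you meant to watch.

Add OCT at four and six weeks for the intercross litters and later generations. Severe thinning or detachment in a subset suggests another mutation, possibly one you have not tested. The evidence is limited to one colony, so only genotyping will tell you whether your stock has rd10.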